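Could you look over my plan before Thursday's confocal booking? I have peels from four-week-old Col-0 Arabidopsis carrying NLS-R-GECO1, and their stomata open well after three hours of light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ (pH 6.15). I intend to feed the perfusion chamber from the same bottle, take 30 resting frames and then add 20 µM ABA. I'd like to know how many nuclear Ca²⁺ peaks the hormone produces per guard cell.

Your peaks would come from two sources, the ABA and the bottle itself. Even alongside 50 mM KCl, 20 µM CaCl₂ is enough to trigger repeated nuclear fluctuations, and ABA responses are too irregular to pick out from them afterwards.

On Thursday, keep the complete buffer for the three-hour opening. Make a second bottle lacking only CaCl₂, with no chelator, and start perfusing it shortly before your 30 resting frames. Dilute the ABA into that bottle's buffer too. Run one peel with vehicle alone for the full duration first. It should stay flat.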